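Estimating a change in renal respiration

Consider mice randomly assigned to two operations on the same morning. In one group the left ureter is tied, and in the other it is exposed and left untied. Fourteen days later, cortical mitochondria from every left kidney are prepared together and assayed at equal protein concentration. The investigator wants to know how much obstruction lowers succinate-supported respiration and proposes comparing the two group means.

A control can mislead when it is the obstructed animal's other kidney, which bears extra filtration, shares circulating signals and may itself be impaired. Here the controls come from separate, time-matched, sham-operated mice, so no obstruction can have influenced them.

The proposed comparison is therefore correct. Average the technical replicates to obtain one value per mouse, subtract the control mean from the obstructed mean, and report the difference with a Welch 95% confidence interval. This estimates the effect of obstruction beyond that of surgery alone.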